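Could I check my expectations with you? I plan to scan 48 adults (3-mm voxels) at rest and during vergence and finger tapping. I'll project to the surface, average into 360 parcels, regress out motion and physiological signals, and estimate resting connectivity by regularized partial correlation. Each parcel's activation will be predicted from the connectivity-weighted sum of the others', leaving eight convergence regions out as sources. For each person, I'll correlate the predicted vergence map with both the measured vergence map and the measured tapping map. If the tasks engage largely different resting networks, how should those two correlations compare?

I start from what goes into the prediction: measured vergence activations in other parcels, weighted by resting connectivity. Regularized partial correlation tends to concentrate those weights among directly coupled parcels, so predicted activity should stay mostly within the networks that vergence engages. If tapping engages different ones, its map should match poorly.

I wonder whether shared activity could close the gap. Both tasks may involve attention, visual cues and motor preparation, and the frontal eye fields lie near hand motor areas. That could lift the tapping correlation, but it would have to dominate both maps to erase the difference, contrary to the premise. Omitting eight of 360 sources might weaken some local predictions, but leaves plenty of vergence signal.

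I also consider that 3-mm voxels blur signal across parcel borders, letting a parcel partly predict itself through its neighbours. That could inflate the vergence correlation, affecting the size of the gap without reversing it.

So I expect the predicted vergence map to correlate clearly more strongly with measured vergence in most participants, with the tapping correlation weak, possibly near zero or negative. I would read that as task specificity inherited from the input activations and preserved by the connectivity, which alone doesn't demonstrate causal flow.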